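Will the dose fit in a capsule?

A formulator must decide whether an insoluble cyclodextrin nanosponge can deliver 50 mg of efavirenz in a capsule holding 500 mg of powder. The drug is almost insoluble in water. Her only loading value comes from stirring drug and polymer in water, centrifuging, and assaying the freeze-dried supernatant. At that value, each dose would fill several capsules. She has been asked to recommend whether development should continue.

The decision should wait for a better loading measurement. If L is 100 × drug mass / carrier mass, the powder required is dose × (1 + 100/L). This capsule therefore needs L above about 11%.

Her value may reflect the preparation more than the carrier. Water encourages cavity binding but dissolves little efavirenz, and loaded polymer is lost in the pellet. Loading from concentrated ethanol and keeping the solid can give about an order of magnitude more, enough to reverse her recommendation.

After confirming that the polymer remains an insoluble, workable powder in absolute ethanol, she should stir 5 mg/mL carrier with 10 mg/mL fully dissolved drug for 48 hours at room temperature in the dark. The solid is filtered off and dried for three days at 25 °C. For UV assay, 20 mg is sonicated in 10 mL of a good drug solvent for an hour and stirred overnight.

The gain is not established across drugs, so solids from water and 50% ethanol belong in the same screen. Because extraction also counts surface deposits, she should check for crystals and burst release against a physical mixture before recalculating the fill.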